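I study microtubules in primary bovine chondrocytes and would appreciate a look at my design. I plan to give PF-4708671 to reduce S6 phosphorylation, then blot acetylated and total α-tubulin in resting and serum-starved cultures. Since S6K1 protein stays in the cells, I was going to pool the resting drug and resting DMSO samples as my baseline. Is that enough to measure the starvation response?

Keep those groups apart, because the inhibitor is likely to reduce acetylation even at rest. Pooling would then depress your baseline and exaggerate the response to starvation.

Although S6K1 remains, PF-4708671 pushes it into an inactive state with elevated Thr389 phosphorylation. Starvation that suppresses mTORC1 reduces both activity and phosphorylation. If the dephosphorylated form promotes acetylation without catalysis, the drug could remove that function while total S6K1 looks unchanged.

Use four groups from each animal: resting and starved, each with vehicle or drug. In resting cells, add a concentration range at roughly three hours and successive harvests at roughly 10 µM.

For every sample, calculate (acetylated/total tubulin) divided by (acetylated/total tubulin in time-matched resting vehicle). Measure the starvation response using the vehicle groups alone. Also blot phospho-S6 and phospho-Thr389 with their totals. Successful drug treatment should weaken the first and strengthen the second.

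This expectation rests on little evidence, drawn from other cells, so let your series establish its direction and size in chondrocytes.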